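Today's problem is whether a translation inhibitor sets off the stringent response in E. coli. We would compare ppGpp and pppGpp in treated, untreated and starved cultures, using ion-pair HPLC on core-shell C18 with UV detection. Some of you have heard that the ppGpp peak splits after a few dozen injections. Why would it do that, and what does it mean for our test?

The likeliest culprit is accumulated metal, although that isn't settled. What we know is that ppGpp splits after 30–50 runs on at least one such packing, and routine washing with 50 mM EDTA at pH 8.0 restores it. So keep the column, check its pH tolerance, and wash between mostly aqueous rinses. But even then, basal ppGpp usually escapes detection, induced ppGpp resolves poorly, and pppGpp goes unseen. You could wrongly conclude that the drug does nothing. We will therefore judge our inhibitor by a separate anion-exchange run, harvesting about 5 OD600 units per sample.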